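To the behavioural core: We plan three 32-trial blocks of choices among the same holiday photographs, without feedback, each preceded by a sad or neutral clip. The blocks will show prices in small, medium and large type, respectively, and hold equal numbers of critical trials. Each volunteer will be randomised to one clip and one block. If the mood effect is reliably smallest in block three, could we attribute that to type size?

Reply: A weaker effect in the last of several induced blocks resembles the waning that often accompanies repeated stimulation. When the same people watch clip after clip, ratings can keep responding while the influence on choices dwindles, so critical trials are normally placed after the first clip.

That requires earlier exposure, and your volunteers have none. Your third block is somebody's first, just as the others are.

Keep the equal allocation and test the interaction of mood with type size as usual. If it is reliable, you can conclude that type size changes the mood effect.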